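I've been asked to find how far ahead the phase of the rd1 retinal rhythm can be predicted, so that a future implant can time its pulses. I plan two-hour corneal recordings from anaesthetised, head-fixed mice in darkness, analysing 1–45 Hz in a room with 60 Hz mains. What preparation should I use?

Mains hum is the obvious worry, but it falls outside my analysis band.

What bothers me is that I want a circuit's own behaviour, yet will only see it with a drug on board. Things that make observation possible can retune what is observed, in all subjects alike. I remember that strongly expressed slow calcium indicators can make mouse dentate neurons so excitable that seizures result.

For me the risk lies in the anaesthetic. A narrower spectral peak means a longer-lasting phase, so a drug that sharpens the peak would have me promise too much predictability.

Urethane does exactly that, though the reason is unknown. Its peak is about 1 Hz wide at 7–8 Hz, against about 5 Hz wide at 10–15 Hz under ketamine/xylazine, whose frequency matches isolated retina.

I'll therefore induce with intraperitoneal ketamine, 87.5 mg/kg, and xylazine, 10 mg/kg, and give 10% ketamine doses before the first hour ends. Spontaneous breathing will do for rd1. The evidence is slight and doesn't cover waking mice, so I'll label my estimate with the anaesthetic and ask for adjustable implant timing.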